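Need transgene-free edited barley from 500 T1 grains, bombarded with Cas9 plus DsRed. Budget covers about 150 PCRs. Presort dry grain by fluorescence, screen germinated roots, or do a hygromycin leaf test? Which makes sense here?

Presort the dry grain by DsRed and save your PCRs for the dark ones. With one insertion locus, about 125 of the 500 should be dark, or about 30 with two unlinked loci. Fluorescence lets you discard carriers cheaply, but dark grains still need testing because bombardment often leaves silent copies and fragments.

Check first that known positives stand out from wild type, provided your promoter is active in grain. Barley hulls can mask the signal, so peel back a little hull or chip the end away from the embryo if needed. Keep each T0 family separate, and be wary of one that is entirely dark, which could reflect silencing or a chimeric parent.

Germinate the dark grains and look at the roots after three or four days to catch weak expressers for free. Root screening becomes the best first step if the dry grain proves unreadable. I would skip the hygromycin test, which only applies if hpt was included, requires growing all the plants, and also misses silent copies.

Your budget has to cover finding the edits too. I would spend about 60 reactions testing dark seedlings for Cas9, with a barley gene amplified in the same tube so that a failed reaction cannot pass as a negative. Use about 40 to amplify and sequence the target in the negatives, favouring families whose parent was known to be edited. Keep the last 50 for controls, repeats and testing your best six to eight plants for other parts of the plasmids, including promoters, markers and backbone. If edits are likely to be rare, genotype the target first and test only the edited plants for Cas9.

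Choose homozygous or biallelic plants where possible, though a clean heterozygote will give a quarter homozygotes in T2. Hold on to the fluorescent grain, since edited carriers can yield clean progeny next generation. PCR only excludes the regions you test, so a regulatory claim of transgene-free status may require whole-genome sequencing.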